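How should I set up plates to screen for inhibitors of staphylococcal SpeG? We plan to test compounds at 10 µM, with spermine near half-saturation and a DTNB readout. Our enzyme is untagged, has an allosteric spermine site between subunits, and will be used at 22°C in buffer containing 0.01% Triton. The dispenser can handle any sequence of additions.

Your substrate also binds somewhere that can change the enzyme's state. Wherever such a change is slow, the rate depends on what the protein was sitting in before the reaction began.

Spermine probably primes SpeG in this way, and enzyme started without it can appear roughly a thousandfold less efficient, with a sigmoidal curve. You could choose a needlessly high spermine concentration and mistake compounds that delay activation for blockers of catalysis.

Carry spermine through all dilutions, using 4 mM at 100 µg/mL enzyme and 0.4 mM in the 40× stock. Count the 10 µM this adds to the reaction. Run a pilot curve, pre-incubating at each concentration until longer waits change nothing, and expect half-saturation near 60–70 µM. Include matched unprimed wells, since other conditions may contribute to the difference. For the screen, add compounds to 50 µL of pre-incubated enzyme and dispense 50 µL of 2 mM acetyl-CoA last.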